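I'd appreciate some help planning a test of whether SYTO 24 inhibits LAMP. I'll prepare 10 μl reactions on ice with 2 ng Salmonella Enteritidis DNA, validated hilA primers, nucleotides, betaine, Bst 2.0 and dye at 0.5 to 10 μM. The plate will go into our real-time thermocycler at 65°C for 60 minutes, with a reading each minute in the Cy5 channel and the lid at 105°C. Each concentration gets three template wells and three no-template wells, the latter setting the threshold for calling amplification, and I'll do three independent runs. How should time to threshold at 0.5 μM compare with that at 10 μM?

Your comparison depends on the instrument seeing the dye, and the no-template wells can't establish that. They should stay flat if the assay is clean, but will also stay flat if the detector is blind to the product.

That matters here because SYTO 24 is a green dye, with excitation near 490 nm and emission near 515 nm when bound to DNA. The Cy5 channel excites at roughly 620 to 650 nm and collects around 670 nm or above. Some SYTO dyes are red, but this one will barely be excited, and even 10 μM is very unlikely to give useful bleed-through. The reactions could amplify perfectly while every trace stays near baseline, which you might misread as complete inhibition. A threshold set from such flat controls could also produce occasional meaningless crossings from drift.

As planned, you should therefore get no valid time to threshold at either 0.5 or 10 μM. Switch acquisition to the FAM/SYBR channel, and run a short pilot to check that 0.5 μM is detectable and 10 μM doesn't saturate the detector. Include a template reaction with a dye already known to work, and check any flat template wells on a gel, away from your setup area, to separate failed amplification from failed detection. In the correct channel, I would expect 0.5 μM to cross earlier, with 10 μM delayed or possibly suppressed, but the size of that effect needs the corrected experiment.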